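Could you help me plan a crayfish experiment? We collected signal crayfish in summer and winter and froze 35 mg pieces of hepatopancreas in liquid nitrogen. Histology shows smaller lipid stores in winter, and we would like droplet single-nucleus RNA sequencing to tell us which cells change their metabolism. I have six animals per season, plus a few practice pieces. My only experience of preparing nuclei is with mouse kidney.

Fragile digestive tissue can shed its nuclei just from being frozen and then thawed in buffer. That happens in shrimp hepatopancreas, where routine Tween-20 treatment can leave the exposed nuclei unusable. The evidence is qualitative and may not carry over to crayfish, so begin with your practice pieces. Process one without detergent, as below, and another identically but with 0.03% Tween-20 in the mincing buffer.

Start with a stock containing 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Your mincing buffer is 2 mL of this plus 1.86 mL nuclease-free water and 20 µL of 2% BSA. Your wash is half-strength stock with 40 U/mL RNase inhibitor.

Keep the tissue on dry ice until it goes into 1 mL of mincing buffer on ice. Snip it finely with spring scissors for a minute, then pipette for half a minute with a P1000 and half a minute with a P200. Skip any lysis wait you used for kidney.

Filter straight away at 40 µm and again at 20 µm, because debris can block the droplet channels. Rinse the well and both filters with 1 mL of mincing buffer, add 3 mL of wash, and centrifuge for five minutes at 500 g and 4°C. Take up the pellet in 700 µL of wash, which is 20 µL per milligram.

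Now stain both preparations and choose the one with free, smoothly outlined nuclei and little debris. Handle more gently if you see ruptures or blebs, and do not expect extra inhibitors to prevent detergent damage. If nuclei look swollen, try undiluted stock salts alongside the diluted ones. Above all, resist answering a poor yield with harsher lysis, as you may already be breaking the nuclei. More disruption is justified only if you can see them stuck inside cells or fragments.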